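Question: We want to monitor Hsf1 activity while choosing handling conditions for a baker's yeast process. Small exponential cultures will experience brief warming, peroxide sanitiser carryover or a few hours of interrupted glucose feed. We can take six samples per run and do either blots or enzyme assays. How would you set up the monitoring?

Best answer: You're asking one alarm to cover several unrelated disturbances. A sensor proven on one can be nearly deaf to another, perhaps because different signals direct the same regulator to different genes.

Warming would make any common Hsf1 reporter look good. However, HSE-lacZ can detect peroxide yet barely register glucose starvation, and Hsp26-GFP and Btn2-GFP can behave the other way round. Depending on your choice, you might pass either the feed interruption or the sanitiser as having no effect.

Build both types, in separate strains, and qualify them for each disturbance, since this pattern hasn't held in every lab. At OD600 0.2-0.8, try 42°C for 20 minutes, peroxide up into the millimolar range, and 0.05% versus 2% glucose over several hours. Calculate induction over identically handled mocks. Monitor each disturbance with the strains that respond reproducibly, use all three for anything unfamiliar, and flag a condition whenever any one rises.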